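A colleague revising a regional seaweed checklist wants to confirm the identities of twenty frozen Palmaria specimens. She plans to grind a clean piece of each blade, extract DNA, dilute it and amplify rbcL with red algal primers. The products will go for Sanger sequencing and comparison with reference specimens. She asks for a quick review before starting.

Grind the tissue thoroughly, as planned, because the template she needs is inside the algal cells.

Grinding becomes a drawback when the aim is to profile surface bacteria with universal 16S primers. Those primers also amplify chloroplast DNA, and in frozen Palmaria stenogona both homogenates and swabs lose more of their reads to the host than washes do. For that purpose, one would shake the blade in buffer with biofilm remover, spin out debris gently and extract the bacteria pelleted from the remaining liquid, accepting a smaller DNA yield.

Her marker, however, is rbcL, a chloroplast gene of the alga itself. Host chloroplast DNA is exactly what she wants, and a surface wash would add hours of work while leaving most of it behind.

Her dilution step is sensible too, since homogenates carry PCR inhibitors. Trying a few extracts neat, at 1:10 and at 1:100 will identify a workable strength. She should homogenize all twenty specimens and sequence the products from whichever dilution gives a clean band.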